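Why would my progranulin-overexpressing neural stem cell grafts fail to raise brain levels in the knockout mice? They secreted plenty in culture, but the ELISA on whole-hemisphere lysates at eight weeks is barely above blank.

My best bet is that too few cells survived, with their output diluted across a whole hemisphere. Staining sections for a donor marker and progranulin will separate the main causes:

- Few donor cells suggest poor engraftment or rejection. Check viability at injection, compare one and eight weeks, and improve immunosuppression or use immunodeficient hosts.
- A healthy, positive graft suggests dilution, compounded by uptake into neighboring cells. Assay 1 to 2 mm punches at and away from the graft.
- Surviving but negative cells suggest silencing, especially with CMV. Switch to CAG and retest after differentiation.

Before repeating surgery, confirm that the ELISA recognizes your transgene's species, and spike conditioned medium into knockout lysate, expecting roughly 80 to 120% recovery. If delivery remains too local, use several injection sites or AAV.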